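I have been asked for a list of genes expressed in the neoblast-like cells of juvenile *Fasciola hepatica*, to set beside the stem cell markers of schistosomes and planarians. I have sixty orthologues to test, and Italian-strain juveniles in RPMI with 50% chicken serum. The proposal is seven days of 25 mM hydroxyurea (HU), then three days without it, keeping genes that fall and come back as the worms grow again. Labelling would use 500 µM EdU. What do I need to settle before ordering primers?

I need to settle whether there will be any return of proliferation for these genes to follow. Under these conditions the worms gain about a fifth in area within three days of washout, yet EdU-labelled nuclei stay scarce. If I took growth as recovery and demanded a rebound, I could reject real neoblast genes and then mistake their absence for a difference between species.

So I will start without the drug.

1. I will culture juveniles with and without 50% chicken serum.
2. I will check that fed worms express more of the presumed markers *nanos* and *ago-2* at four days, and have several times more labelled nuclei after seven days in EdU.
3. I will take orthologues that are higher with serum to in situ hybridisation, looking for overlap with a 24-hour EdU pulse. This matters because serum affects growth generally, and longer labelling can mark differentiated progeny too.

If we also want HU, I must calibrate it. At the end of treatment, and three and seven days after washout, I will give a 24-hour pulse and measure both markers beside untreated worms of the same age. Only if labelling and markers both return will I require candidates to rebound.

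If both stay low, I would first try less drug and repeat the check. Growth and labelling drop from 10 mM, though no dose is known to be reversible. Staying at 25 mM, I could try selecting genes that fall and remain low, an unvalidated filter whose hits need in situ confirmation. If markers persist without labelling, I will abandon HU filtering and co-localise candidates in untreated worms.

Is the serum route sure to find the shared markers? No. It is workable, but it has not been shown to beat HU, and serum-free worms keep some labelled cells, so it may miss genes. I will run it first, drop the rebound rule, and enter only genes confirmed in situ as positives in the species comparison.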